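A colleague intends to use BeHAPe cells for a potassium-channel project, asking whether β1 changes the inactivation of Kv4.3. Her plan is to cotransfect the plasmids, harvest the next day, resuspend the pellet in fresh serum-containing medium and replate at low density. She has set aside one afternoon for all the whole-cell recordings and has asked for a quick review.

Replace the fresh medium with conditioned medium for washing, resuspending and replating. Fresh medium blebs BeHAPe cells beyond use, and the trouble belongs to the host line, so studying a potassium channel offers no escape. Conditioned medium leaves them smooth. She should keep a BeHAPe culture in IMDM with 10% fetal calf serum for a week beyond confluence, then filter its medium (0.22 µm) and store it at 4 °C. She should pipette softly, as shear very likely contributes. Yields will remain modest, so she should start conditioning now and schedule several afternoons.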